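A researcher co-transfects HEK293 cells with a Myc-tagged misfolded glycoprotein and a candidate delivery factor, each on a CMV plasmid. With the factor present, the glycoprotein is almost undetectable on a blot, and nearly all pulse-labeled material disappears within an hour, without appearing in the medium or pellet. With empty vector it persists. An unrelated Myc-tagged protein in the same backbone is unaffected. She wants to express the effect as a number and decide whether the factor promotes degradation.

Begin with what sets a band's intensity. Let the substrate be made at rate s and lost with basal rate constant k. Without the factor, its steady amount is s/k.

The factor opens another route, which relies on the cell's own ubiquitination and extraction proteins. In a simple model, this route removes substrate at rate VS/(K + S), where S is the amount of substrate, V is the maximum capacity, and K is the amount giving half that rate. At steady state:

s = kS + VS/(K + S).

When S is well below K, the fraction remaining is F = k/(k + V/K), which does not depend on synthesis. When the route is saturated, S is approximately (s − V)/k, so F is approximately 1 − V/s. If synthesis greatly exceeds capacity, F approaches one however well the factor binds.

That is the probable, though unproven, reason why some CMV-driven substrates look stable. In such cases one weakens the substrate promoter and settles its level before adjusting the factor.

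Here, nearly all the newly made glycoprotein is cleared within an hour. Synthesis therefore cannot be far above capacity, and no overload is concealing the effect. She can keep both plasmids and use the ordinary calculation:

1. Measure background-subtracted bands within the linear range, corrected for loading.
2. Calculate A, the glycoprotein signal with the factor divided by that without.
3. Calculate B, the same ratio for the unrelated protein.
4. Report F = A/B across independent transfections. Division by B cancels shared changes in expression. If the residual band is too faint to quantify, report an upper bound.
5. Plot each chase relative to its starting signal to show that the decrease reflects turnover.

The low fraction and accelerated loss support her conclusion that the factor promotes degradation in these cells.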